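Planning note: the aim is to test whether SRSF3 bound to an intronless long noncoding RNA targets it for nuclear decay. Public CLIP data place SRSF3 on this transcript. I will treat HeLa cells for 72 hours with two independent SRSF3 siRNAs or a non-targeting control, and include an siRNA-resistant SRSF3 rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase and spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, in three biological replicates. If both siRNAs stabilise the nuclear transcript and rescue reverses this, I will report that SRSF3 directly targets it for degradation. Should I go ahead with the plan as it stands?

Your assay measures how quickly labelled transcript disappears from the nuclear fraction. Two siRNAs and a resistant rescue make an off-target explanation for slower disappearance unlikely. The pulse-chase separates loss from altered transcription, and the spike-ins avoid reliance on a reference RNA that might itself respond to knockdown.

RNA leaves that fraction through export as well as decay, though, and SRSF3 is an adaptor for the export receptor NXF1. A transcript stranded in the nucleus would look stabilised. Your cytoplasmic measurements help here: combining the fractions on a per-cell basis shows whether labelled RNA survives longer overall, although retention could also shelter it from cytoplasmic decay.

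The harder problem is that even a true slowing of nuclear decay need not involve SRSF3 on this RNA. SRSF3 controls the splicing and export of many messages, and 72 hours is ample time for its loss to alter decay factors, other SR proteins and the cell cycle. Any of those changes could stabilise your transcript, would appear with both siRNAs, and would be reversed by rescue. The CLIP data show contact, but SRSF3 binds thousands of RNAs, so contact is also expected if the effect is indirect. Every result you list could therefore occur with the bound protein doing nothing to this transcript.

Separating these explanations requires changing the binding while leaving the cell's SRSF3 intact. As it stands, the plan carries a real risk of reporting an indirect effect as direct, so add a comparison of the wild-type transcript with a version mutated at the CLIP-supported motifs, expressed at similar levels, and confirm by immunoprecipitation that binding is lost. Run both through your existing knockdown and chase. If the mutant is longer-lived without an export defect and no longer responds to knockdown, direct targeting is well supported. Without that result, you can report only that the transcript's nuclear turnover depends on SRSF3.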